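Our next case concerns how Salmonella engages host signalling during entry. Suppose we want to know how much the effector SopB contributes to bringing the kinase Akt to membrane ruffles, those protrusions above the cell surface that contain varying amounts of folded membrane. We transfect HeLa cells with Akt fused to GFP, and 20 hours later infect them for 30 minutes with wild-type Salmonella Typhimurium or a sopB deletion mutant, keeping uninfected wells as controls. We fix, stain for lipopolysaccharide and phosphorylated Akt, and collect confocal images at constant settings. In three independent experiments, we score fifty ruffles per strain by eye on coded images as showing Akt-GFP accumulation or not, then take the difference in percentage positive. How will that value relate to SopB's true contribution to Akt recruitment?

The score depends on how bright a ruffle looks, which reflects both Akt per unit membrane and the amount of material in the focal volume. A confocal section is roughly 0.7 micrometres thick, while a ruffle sheet is roughly 0.1 to 0.2 micrometres, so several folds can merge into one bright structure. Basal membrane-bound Akt-GFP, together with soluble protein between the membranes, could therefore look severalfold enriched without any specific recruitment. That is comparable to a plausible SopB effect.

The mutant still ruffles, because SopE and SopE2 drive actin remodelling, so many of its ruffles should pass the visual threshold. The yes-or-no score then saturates. As an illustration, ruffles at twice and six times background both count as positive despite a threefold difference. Coding the images cannot correct this, uninfected cells provide no equivalent ruffles, and phospho-Akt reports activation, which need not track recruitment.

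The difference in percentage positive will therefore probably underestimate SopB's contribution, and may be near zero even if that contribution is substantial. The remedy is to co-express a spectrally distinct, phosphoinositide-independent plasma membrane marker and measure the Akt-GFP to marker ratio in each ruffle, normalized to unruffled membrane in the same cell, with GFP alone as a volume control.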